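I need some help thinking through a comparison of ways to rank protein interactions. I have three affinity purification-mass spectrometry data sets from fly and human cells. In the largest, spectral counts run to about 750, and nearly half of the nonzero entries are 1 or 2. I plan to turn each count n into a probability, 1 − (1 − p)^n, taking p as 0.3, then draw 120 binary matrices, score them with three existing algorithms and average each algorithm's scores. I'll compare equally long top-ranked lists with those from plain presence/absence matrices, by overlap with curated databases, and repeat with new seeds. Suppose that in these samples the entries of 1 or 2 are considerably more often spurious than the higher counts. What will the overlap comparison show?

Sampling should beat presence/absence, because it discounts your least reliable entries. Counts of 1 and 2 survive in 30% and 51% of matrices, while 5 survives in 83% and 10 in 97%.

The gain could be undone if those low counts were just as trustworthy, since you would be discarding good evidence, but here they are considerably more often spurious. Real weak interactions still appear in dozens of the 120 draws, and averaging leaves little seed noise.

Expect higher curated overlap for the sampled lists, with similar results across seeds. The margin will vary by algorithm and should be clearest in data sets rich in low counts.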